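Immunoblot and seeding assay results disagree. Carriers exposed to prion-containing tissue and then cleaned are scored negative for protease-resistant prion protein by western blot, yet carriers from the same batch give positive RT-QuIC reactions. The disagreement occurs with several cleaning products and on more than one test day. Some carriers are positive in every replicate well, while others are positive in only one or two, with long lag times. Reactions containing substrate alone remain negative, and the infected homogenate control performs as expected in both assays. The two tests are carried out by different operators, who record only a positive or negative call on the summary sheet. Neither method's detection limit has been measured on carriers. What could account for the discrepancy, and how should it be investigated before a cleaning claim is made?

The likeliest explanation is residual seeding material below the blot's detection limit. RT-QuIC is more sensitive by several orders of magnitude, and sporadic, late wells are typical near its endpoint. The blot can also miss PrP that stays on the carrier or has become protease-sensitive during cleaning. Weak positives could instead reflect cross-contamination or spontaneous conversion promoted by the surface or product residue, which substrate-only wells do not test.

First, retrieve the raw curves and blot images, and compare lag times and positive well counts by product, day and plate position. Ask how the blots were scored, because PrP dried on steel and digested in place can survive without the usual downward shift and be wrongly called negative. Count such bands as contamination if the same digestion clears a comparable signal from normal-tissue carriers.

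Then run uncoated and normal-tissue carriers through every cleaning process alongside contaminated ones. If these stay negative in RT-QuIC, the positives are credible. If they react, improve rinsing and handling separation. Also spike cleaned blank carriers with dilute seed to detect inhibition.

Next, measure both detection limits on carriers coated with tenfold dilutions, using at least four per dilution, coded samples and predefined fluorescence and time cutoffs. Retest carriers or batches with only one or two positive wells. If the cleaned carriers behave like dilutions below the blot's limit, the assays agree.

Until then, treat consistently positive carriers as contaminated. Report the log reduction in seeding activity against uncleaned carriers, since negative blots cannot establish complete removal. A claim about infectivity needs a bioassay or a validated cell assay.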